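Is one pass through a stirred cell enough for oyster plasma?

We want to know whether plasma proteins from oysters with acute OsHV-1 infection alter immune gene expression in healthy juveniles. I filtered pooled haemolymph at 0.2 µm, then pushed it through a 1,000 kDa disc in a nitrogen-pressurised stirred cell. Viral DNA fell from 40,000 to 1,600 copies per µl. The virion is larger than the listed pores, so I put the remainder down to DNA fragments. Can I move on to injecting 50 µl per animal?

Best answer: Each juvenile would receive 1,600 × 50 = 80,000 genomes, so treat that plasma as infectious. Discs, like hollow fibres, have a spread of pore sizes and can pass whole virions. Your reduction is log10(40,000/1,600), or just 1.4 logs. If the remaining dose still saturates mortality, filtered plasma will kill about as well as unfiltered plasma, and your expression data will reflect infection.

Let infectivity decide which disc you use. Pass an aliquot through 500 kDa and then 300 kDa, saving some of each fraction and restoring it to its starting-volume equivalent with virus-free seawater. Calculate genomes per injection by qPCR. Count SYBR Gold-stained particles on 0.02 µm filters as well. Counts near the genome numbers argue against fragments, although phages also stain.

Most importantly, compare survival in susceptible juveniles given each fraction, the feed or seawater. Take the largest cutoff whose filtrate causes no deaths, since tighter discs probably cost you protein. The 500 kDa starting point rests on limited hollow-fibre evidence, so your discs need this check, and even full survival cannot prove that virus is absent.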